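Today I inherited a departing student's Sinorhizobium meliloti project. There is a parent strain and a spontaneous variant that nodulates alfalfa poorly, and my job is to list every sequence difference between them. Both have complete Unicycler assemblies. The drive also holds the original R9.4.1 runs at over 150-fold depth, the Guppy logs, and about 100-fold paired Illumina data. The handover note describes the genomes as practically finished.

I should run medaka once on each assembly and then NextPolish four times, however finished they seem. The Guppy logs will tell me which medaka model to pick.

Going straight to the short reads would save an afternoon, but it could leave several dozen false leads in each genome. With medaka first, I can hope for about half a dozen. Presumably the long reads mend repeated regions that Illumina reads cannot tell apart, though that explanation has not been shown directly.

I must remember that the genomes will get much worse along the way. Medaka can introduce a couple of thousand errors, largely single-base slips in homopolymers, so I will mark those files as temporary. NextPolish is good at removing exactly that sort of mistake, provided it has reads to work with. I will plot Illumina depth across the chromosome and both megaplasmids before starting.

I cannot assume the gain carries over to this species. I will keep versions finished without medaka and let both sets of read alignments settle any disagreements between the final sequences.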